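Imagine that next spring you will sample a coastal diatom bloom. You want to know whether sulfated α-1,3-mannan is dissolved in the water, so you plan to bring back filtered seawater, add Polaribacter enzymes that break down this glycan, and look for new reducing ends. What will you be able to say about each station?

If a station gives no product, you will be tempted to say that it has no mannan. But you have not yet shown that the enzymes could have found it. On unpurified medium from the diatom Conticribra weissflogii, they can be inactive and then work after anion exchange. That is anecdote, mind you, and whether seawater behaves the same way is an open question. Perhaps other sulfated glycans inhibit the enzymes, or perhaps the mannan is just too dilute.

So begin with anion exchange in a narrow salt window, which purifies and concentrates at once. For C. weissflogii, you wash away other anionic glycans at 0.5–1.2 M sodium chloride, collect at 1.35–2.5 M and desalt, losing around a fifth of the mannan. Treat those figures as a starting point for seawater, and carry some with added mannan through the column to check your recovery.

Now comes the part that makes a negative worth anything. Add a measurable amount of pure mannan, close to the level you hope to detect, to your sample and to plain buffer. Keep unspiked tubes and heat-inactivated controls beside them. Digest with PbSulf1-GH195 and PbGH92_1, at 0.01–0.1 mg/mL apiece, in 10 mM MOPS at pH 7.5 containing 500 mM sodium chloride and 3.5% sea salts. Read the reducing ends with PAHBAH.

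How much signal did each spike add? If the amounts are the same, your enzymes work in that sample. If the sample gained less, something is interfering. Then run a dilution series of pure mannan, and convert the lowest detectable level back to seawater, allowing for enrichment and losses.

Could you just concentrate and desalt? Yes, provided that the spike is recovered well and the limit is low enough. With or without a column, those two conditions let you write "not detected" and state the limit. Without both, write "inconclusive", enrich the sample and digest it again with the spike.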